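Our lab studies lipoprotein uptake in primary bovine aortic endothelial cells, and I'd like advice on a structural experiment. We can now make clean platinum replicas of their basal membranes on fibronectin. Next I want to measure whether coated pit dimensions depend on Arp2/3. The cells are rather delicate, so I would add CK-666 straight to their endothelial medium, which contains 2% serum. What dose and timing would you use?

Even 2% serum lets abundant branched actin survive CK-666, which could hide an effect. Try about 18 hours at 0.1% serum, followed by 200 µM for 4 hours at 0.1%. Starve vehicle controls identically, as deprivation itself changes clathrin lattices. These conditions may not transfer to your cells, so score pits for adjoining branched networks in both groups' replicas. Most treated pits should lack them before you interpret dimensions. Should cells lift off, omit the overnight step and try 100 µM for 4 hours in 0.1%. If serum proves indispensable, report partial inhibition.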